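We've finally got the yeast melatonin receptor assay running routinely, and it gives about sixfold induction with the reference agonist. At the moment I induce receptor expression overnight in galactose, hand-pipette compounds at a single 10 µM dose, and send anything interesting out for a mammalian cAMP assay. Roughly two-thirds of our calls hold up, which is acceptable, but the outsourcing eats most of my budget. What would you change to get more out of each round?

I'd add an in-house confirmation step, so that you only pay for compounds with a receptor-dependent concentration response. Sixfold induction is enough to work with, and two-thirds confirmation is respectable, but a single 10 µM dose can't distinguish a nanomolar agonist from a barely active one.

Keep that dose for the first pass, then retest hits in duplicate at eight concentrations, using fivefold steps down from 30 µM. Hold DMSO constant at 1% or less, and include vehicle wells and a melatonin curve on each plate. Run the same dilutions on an empty-vector strain, also grown in galactose, and record OD to catch reporter artefacts and growth effects. For the survivors, a rightward shift with luzindole is good supporting evidence. A multichannel pipette and a master dilution plate make this manageable by hand.

Rank by potency and maximum response, group by scaffold, and send only the best one or two from each series. Before fixing cutoffs, run about 20 compounds you've already outsourced, including failures, through this process. You've paid for those answers, and they will show whether the filter removes false calls without losing good ones. Keep sending the occasional weak but novel compound, since poor access or different coupling in yeast can understate potency.

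Ask the contractor about batching into full plates and testing just two concentrations, with full curves reserved for leads. If the bill is still too high and you have tissue culture access, price up transiently transfected HEK293 cells with a luminescent cAMP sensor. MT1 and MT2 couple to Gi, so you'd measure suppression of a forskolin response. That pays off with a steady flow of hits, whereas outsourcing suits occasional batches.

I'd leave the galactose induction alone unless Z′ regularly falls below about 0.5. If it does, standardize the starting OD and pregrow in raffinose before rebuilding anything.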